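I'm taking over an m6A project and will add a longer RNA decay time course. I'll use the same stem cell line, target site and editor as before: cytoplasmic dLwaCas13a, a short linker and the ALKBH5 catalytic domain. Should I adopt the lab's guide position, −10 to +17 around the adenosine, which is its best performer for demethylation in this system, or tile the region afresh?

I'd be accepting a placement that someone else calibrated. Such numbers go wrong when they were established on a different class of thing, because they bring that class's properties along. Offsets from long-reaching dCas13b editors do exactly that to this fusion. They suggest that a neighbouring guide will do, when it needs one across the adenosine and can fail 3 nt away.

For that error to arise, though, source and destination must differ. Mine have the same Cas13, linker, enzyme, site and cells, and collecting later samples changes none of those. The window also contains position 0, as this editor requires.

Fresh tiling would only repeat finished work. I'll keep the existing 28-nt spacer, induce for about 24 hours, and start the time course with our usual controls.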